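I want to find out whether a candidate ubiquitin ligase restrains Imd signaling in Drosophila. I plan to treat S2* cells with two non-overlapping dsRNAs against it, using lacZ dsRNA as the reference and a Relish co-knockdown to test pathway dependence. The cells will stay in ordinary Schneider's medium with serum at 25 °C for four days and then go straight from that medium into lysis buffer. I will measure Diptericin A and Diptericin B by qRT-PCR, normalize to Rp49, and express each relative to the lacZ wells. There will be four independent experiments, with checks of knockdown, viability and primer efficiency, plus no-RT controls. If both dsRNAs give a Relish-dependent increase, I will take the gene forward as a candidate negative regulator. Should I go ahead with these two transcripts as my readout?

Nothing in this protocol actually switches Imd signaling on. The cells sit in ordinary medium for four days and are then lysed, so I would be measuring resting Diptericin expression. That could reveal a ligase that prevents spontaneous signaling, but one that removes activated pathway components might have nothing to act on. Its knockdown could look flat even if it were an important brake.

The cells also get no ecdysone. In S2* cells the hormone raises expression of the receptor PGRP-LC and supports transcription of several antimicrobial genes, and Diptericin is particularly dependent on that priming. Those points limit what I could conclude from a flat result, but my rule only acts on an increase. What I need to know is whether these transcripts have room to show one.

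They might not in heavily infected flies, where Diptericins can be so strongly induced that losing an inhibitor may change little. Findings on that are mixed, and I would check for a ceiling before relying on them there. Here the cells receive no challenge at all. Expression should start far below its maximum, as my lacZ wells will let me verify, and Relish activity released by the knockdown can stand out against that quiet background.

The planned controls make such a rise interpretable. The lacZ wells account for dsRNA exposure, two separate sequences guard against off-target effects, and the co-knockdown ties the signal to Relish. I will therefore keep both transcripts and the protocol as they are. A reproducible, Relish-dependent increase with both dsRNAs makes the ligase a candidate, and I will describe a flat result only as no effect detected in resting cells.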